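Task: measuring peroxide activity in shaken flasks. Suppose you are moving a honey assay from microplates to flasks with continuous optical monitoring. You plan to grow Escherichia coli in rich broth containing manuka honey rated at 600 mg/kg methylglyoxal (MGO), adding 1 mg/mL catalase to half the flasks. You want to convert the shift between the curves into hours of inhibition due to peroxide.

Watch for: An overstated peroxide figure. This catalase dose usually shortens the delay from reagent MGO in broth, which a catalase-only flask cannot reveal. The same effect within honey is not established.

Action: Run MGO flasks with and without catalase, at 6 mg/L per 1% w/v honey. If their delays agree, subtract nothing. If catalase shortens the delay beyond replicate scatter, report that rescue and try a range, although this correction is unvalidated. Quote the honey's shift as the upper estimate, and that shift minus the MGO shift, floored at zero, as the lower.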